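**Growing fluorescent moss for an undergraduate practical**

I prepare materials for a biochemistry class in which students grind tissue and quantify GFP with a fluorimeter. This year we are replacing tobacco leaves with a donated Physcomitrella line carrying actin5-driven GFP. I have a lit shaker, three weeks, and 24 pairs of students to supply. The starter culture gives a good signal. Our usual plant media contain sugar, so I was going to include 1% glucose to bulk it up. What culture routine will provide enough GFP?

**Best answer**

The most useful change is to drop the glucose. Lit moss feeds itself by photosynthesis, and 1% glucose is unlikely to give you appreciably more of it. It can, however, cut an actin5-driven protein to a tenth or less in about a fortnight, leaving the class with little to measure. Sucrose is no safer, since its effect can stay hidden for the first week.

Make up Knop medium plus microelements, buffer it with 1 g/L MES at pH 5.5, and seed it with roughly 100 mg dry weight of protonema per litre. Grow it on your lit shaker.

For a brighter extract, try the auxin 1-naphthaleneacetic acid at 10 µM. Dose one group of flasks on day 3, dose another on day 7, and keep a third untreated, with at least three flasks in each. Auxin encourages the fast-growing filaments called caulonema. Sugar does too, despite its opposite effect on product, so the microscope cannot pick your best culture.

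Twice a week until the class, record biomass, nitrate in the medium and GFP in a tissue extract, using wild-type extract as the fluorescence blank. Then calculate:

Total GFP = GFP per gram of fresh tissue × fresh grams harvested.

Use the group with the largest total, since auxin may give brighter tissue but less of it. Collect at the measured peak and freeze the tissue if that comes before the practical. Browning medium or depleted nitrate should prompt an immediate reading, and topping up nitrate is not a dependable rescue.

This advice rests on one protein in one moss line with sugar at 1%, so GFP could behave differently. Three spare glucose flasks, read beside the untreated ones for all three weeks, would tell you without risking the class supply.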